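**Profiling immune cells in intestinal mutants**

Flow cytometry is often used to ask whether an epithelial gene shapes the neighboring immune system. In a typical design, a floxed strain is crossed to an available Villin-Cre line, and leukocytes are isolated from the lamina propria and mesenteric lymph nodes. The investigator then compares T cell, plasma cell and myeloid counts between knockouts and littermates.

These counts pool the influence of all crypts, so unrecombined patches may conceal an effect. The handiest driver may therefore mislead. For Lsd1, the constitutive Robine line yields mosaic, outwardly healthy animals, whereas JAX 021504 yields complete loss, impaired growth and diarrhea.

Select a fully deleting driver before cohort breeding. Immunostain Swiss rolls of every intestinal segment from several knockouts, using stroma as the positive control. The fraction of crypts retaining the target should approach zero in each. Otherwise, change lines. Experience across laboratories is inconsistent, so verify every new pairing of driver and allele.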